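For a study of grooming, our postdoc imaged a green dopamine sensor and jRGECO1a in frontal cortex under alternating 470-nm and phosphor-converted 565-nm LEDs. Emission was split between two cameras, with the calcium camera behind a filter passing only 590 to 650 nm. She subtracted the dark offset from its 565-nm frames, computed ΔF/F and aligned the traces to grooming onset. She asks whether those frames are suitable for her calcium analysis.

Yes, she can proceed with those frames. Green fluorescence contaminates red images when a phosphor-converted LED's 425-nm peak escapes the excitation filter and a multiband emission filter then lets the green light reach the camera. That arrangement calls for a 450-nm longpass on the LED. Her calcium camera accepts only 590 to 650 nm, so the dopamine sensor's green emission is rejected even if some violet light excites it. An extra longpass is unnecessary, and she can continue with her usual ΔF/F analysis around grooming onset.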